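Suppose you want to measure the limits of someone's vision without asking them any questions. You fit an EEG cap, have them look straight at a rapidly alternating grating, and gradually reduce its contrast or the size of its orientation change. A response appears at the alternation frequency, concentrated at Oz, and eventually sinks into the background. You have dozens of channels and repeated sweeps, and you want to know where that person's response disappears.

Most of you would reference to the whole-head average, reasoning that nearby electrodes would steal signal. They do steal some. But they also carry much the same background as Oz, which the whole-head average hardly removes. If you give up half your signal to lose three quarters of your noise, you have doubled the ratio.

So fix any bad channels, average Oz, O1, O2, POz and Iz, and subtract that from every channel. Yes, Oz belongs in there. You get an approximate Laplacian multiplied by 0.8, and that factor vanishes when you standardize.

Now average each step's trials and take the spectrum. Your z is the response amplitude minus the mean of surrounding bins, over their standard deviation. Pick the single electrode scoring best in the easier half. Walk toward weaker stimuli and take the last nonsignificant step whose four predecessors include at least three above 2.33.

Contrast and orientation thresholds can become more reliable this way. Don't assume that for spatial frequency, for broad responses or across days. The evidence is limited, so try both references and compare repeatability yourself.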